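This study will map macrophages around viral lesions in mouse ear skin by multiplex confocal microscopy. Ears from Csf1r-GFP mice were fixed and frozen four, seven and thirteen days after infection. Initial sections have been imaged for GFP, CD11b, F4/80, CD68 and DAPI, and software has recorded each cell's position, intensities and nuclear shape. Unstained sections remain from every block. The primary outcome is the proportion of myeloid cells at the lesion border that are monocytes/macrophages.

Classification will depend first on Ly6G. The existing channels cannot supply the outcome, because Ly6G+ cells of probable non-monocyte origin can be positive in all of them, have unsegmented-looking nuclei and predominate in older lesions.

Spare sections will be stained with the original panel plus Ly6G (1A8), Ly6C and a pooled CD19/CD90/NK1.1 exclusion channel. Gr-1 will not be used because it also binds Ly6C. Fluorescence-minus-one sections will define positivity, and z-stacks will be inspected so that touching cells are not scored as one.

CD11b+ cells will be partitioned by Ly6G and Ly6C before other features are scored. For each mouse, 100% minus the Ly6G+ percentage will be reported as an upper bound on the outcome, allowing for dendritic cells and eosinophils. Ambiguous populations will be followed up in separate CX3CR1 reporter animals.

Because the overlap is fully characterized in only one infection model, its extent will be checked on each day. Borders will be called predominantly monocyte/macrophage only where most myeloid cells are marker-positive and Ly6G−. Ly6G+ cells will be reported by phenotype.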